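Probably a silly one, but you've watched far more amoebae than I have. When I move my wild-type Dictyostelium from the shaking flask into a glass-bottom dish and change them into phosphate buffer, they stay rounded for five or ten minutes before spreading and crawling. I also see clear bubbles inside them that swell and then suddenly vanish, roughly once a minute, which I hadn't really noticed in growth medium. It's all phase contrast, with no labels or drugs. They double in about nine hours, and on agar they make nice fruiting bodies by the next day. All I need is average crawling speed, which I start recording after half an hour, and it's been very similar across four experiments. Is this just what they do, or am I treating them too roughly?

This is just what they do, and nothing you describe suggests rough handling.

- The rounding is a normal response to being pipetted, meeting a new surface and suddenly changing from rich medium to dilute buffer. Five to ten minutes to attach and spread is typical.
- The bubbles are contractile vacuoles, which collect excess water and expel it through the plasma membrane, hence the sudden vanishing. Phosphate buffer is much more dilute than growth medium, so more water enters and the vacuoles become larger and busier. Emptying about once a minute is what a healthy cell should manage.

A nine-hour doubling time, fruiting bodies by the next day and matching speeds across four experiments all say that your cells are in good shape. By half an hour they are well past the rounding, so I'd keep the protocol as it is.

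The one thing worth holding constant is the time between the buffer change and recording, because that change starts the starvation clock, and the cells become faster and more polarised over the following hours. Keep the frame interval and temperature the same too, as both affect measured speed. If you ever see cells round up again during a long movie, turn the lamp down first, since Dictyostelium is quite sensitive to light.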